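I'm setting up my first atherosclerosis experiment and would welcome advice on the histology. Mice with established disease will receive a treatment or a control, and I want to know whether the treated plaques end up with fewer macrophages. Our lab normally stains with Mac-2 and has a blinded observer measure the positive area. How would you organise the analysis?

The most useful change is to order a CD68 antibody and make that your measure of total macrophages. Your usual stain sees only those expressing galectin-3. They become a smaller part of the population as disease progresses, while interventions such as statins enlarge their share. You could thus miss more cells in controls than in treated mice and overlook a real benefit, even with a blinded observer.

1. Label both markers, plus nuclei, on three to five sections per animal, and score all of each plaque.
2. Test the treatment effect on CD68 content.
3. Work out, mouse by mouse, the proportion of CD68-positive cells that are also Mac-2-positive. Compare this between groups as a distinct, phenotypic result.
4. Look for CD68 in actin-positive cells, since smooth muscle can express it too.
5. Add collagen, smooth muscle and necrotic core measurements if you intend to discuss stability.

The size of the undercount is not well established for every antibody or artery. Step 3 will reveal yours, and Mac-2 is a reasonable substitute only if that proportion is high and comparable across groups.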